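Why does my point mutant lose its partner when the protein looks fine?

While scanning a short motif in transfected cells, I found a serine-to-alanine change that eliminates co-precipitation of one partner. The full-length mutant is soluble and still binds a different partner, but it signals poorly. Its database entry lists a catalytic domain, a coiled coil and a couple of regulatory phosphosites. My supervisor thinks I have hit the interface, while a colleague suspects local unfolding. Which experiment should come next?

Most people would replace the whole motif and run an activity assay. Neither settles this, because a mutation that increases phosphorylation at a remote inhibitory site can reduce both binding and activity, mimicking a broken interface or a bad fold.

Look up whether either listed site is inhibitory, and its position in your isoform. If both are plausible, begin with the one whose phosphorylation climbs as binding drops. Then run four constructs together: wild type, your mutant, an alanine at the inhibitory site, and the double. The double is the decisive lane.

Measure partner and site-specific phosphorylation in each precipitate, dividing by bait. The inhibitory-site mutant provides both the antibody's negative control and the proper reference for the double, since uninhibited protein may bind more. Compare your original mutant with wild type.

If phosphorylation goes up and the double binds again, your serine probably works through regulation. Intermediate recovery permits a contact role as well. With no recovery, contact and misfolding both remain possible. Assay signalling separately, as it need not return with binding. Support for this mechanism is narrow, so rely on your own panel.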